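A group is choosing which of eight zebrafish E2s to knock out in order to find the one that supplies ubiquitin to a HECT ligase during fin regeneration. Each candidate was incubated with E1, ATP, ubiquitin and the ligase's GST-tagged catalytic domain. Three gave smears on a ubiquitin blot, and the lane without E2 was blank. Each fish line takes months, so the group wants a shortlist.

Start from how a lane darkens. Write its signal as S = B + P + C, where B is background, P is any effect of the E2 protein being present, and C is the part that needs its catalytic cysteine.

Omitting E2 leaves B, so the existing comparison measures P + C. That can be large even when C is zero, because a truncated HECT ligase can make chains with an unchargeable E2. Evidence for this is thin, so measure P for this ligase.

A folded, unchargeable cysteine-to-alanine mutant, purified alike and used at equal concentration, gives B + P. Hence C = S(wild type) − S(mutant), as a qualitative guide.

Carrying ubiquitin also implies an intermediate. Incubate each E2 with E1, ubiquitin and Mg-ATP, without ligase or partners, and look on a nonreducing gel for an 8.5 kDa shift that reduction removes.

Shortlist candidates passing both tests. Those whose mutants also smear remain unresolved. Before discarding a Ubc13-type candidate, assay it with and without its variant partner, checking for monoubiquitination and free chains.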